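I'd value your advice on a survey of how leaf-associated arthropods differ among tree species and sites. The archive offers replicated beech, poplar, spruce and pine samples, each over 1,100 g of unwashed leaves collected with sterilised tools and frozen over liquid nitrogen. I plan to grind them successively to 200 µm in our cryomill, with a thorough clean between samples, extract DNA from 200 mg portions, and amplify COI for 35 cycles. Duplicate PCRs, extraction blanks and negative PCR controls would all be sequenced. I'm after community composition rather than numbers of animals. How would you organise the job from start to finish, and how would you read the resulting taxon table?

I'd run it as you propose, in randomised order, and read the table as a comparison of the arthropod communities that left DNA on and in those leaves.

Start by choosing replicates that cover tree species and sites as evenly as possible, matched for season and year. Spread them across milling days, extraction batches and PCR plates, and record the order. Keep the material frozen, mix each powder well, and extract your 200 mg portions with a blank in each batch. Set up the duplicate PCRs away from amplified DNA, use unique dual indexes, and sequence everything. Then denoise, remove chimeras and non-arthropod reads, cluster and assign taxa, and filter against the controls. I'd keep detections present in both duplicates and compare samples at equal depth.

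For the analysis, use presence and absence, with Jaccard distances, an ordination and a permutation test for tree species and site that respects your sampling structure. Read counts depend heavily on body size and primer fit, so occurrence across replicates suits your question better. A missing taxon means only that it wasn't detected.

The step I paused over is the shared mill, since your extraction blanks never pass through it. Could one sample print its community onto the next? Suppose, generously, that 100 mg of powder survived a thorough clean. Mixed into more than 1,100 g, that is roughly one part in ten thousand. With similar DNA loads, it would supply about five reads in 50,000, divided among all the previous sample's taxa and below ordinary filtering thresholds. The 35 cycles amplify the resident DNA too, so they don't undo that dilution. You would need grams left behind to shift the communities appreciably, and your cleaning is sufficient.

So taxa that recur on beech across sites indicate a host association, and consistent shifts between sites within a tree species indicate geographical differences.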